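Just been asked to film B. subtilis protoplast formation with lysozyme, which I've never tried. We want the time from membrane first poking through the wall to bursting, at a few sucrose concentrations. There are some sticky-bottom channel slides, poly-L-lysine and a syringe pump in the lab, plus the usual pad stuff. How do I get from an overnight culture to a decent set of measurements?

I'd stick the cells down in a channel, pump in lysozyme, then stop the flow to film. That captures the start without shear tugging on the emerging membrane.

1. Dilute the overnight culture 1:100 or more in LB and grow at 37 °C to an OD600 of 0.3 to 0.5, as stationary cells digest less evenly.
2. Coat a clean coverslip with 0.01% poly-L-lysine for 15 minutes, rinse thoroughly, dry it and attach the channel slide. Excess coating damages membranes.
3. Prepare 20 mM maleate, pH 6.5, with 20 mM MgCl2 and 0, 0.1, 0.25 or 0.5 M sucrose. The last is standard protoplast buffer, so expect many survivors there. Keep magnesium constant because it stabilises membranes.
4. Gently spin and resuspend the cells in their test buffer, load them, allow ten minutes to attach and rinse. Keep this interval consistent, since starved B. subtilis can autolyse.
5. Start recording, then introduce fresh lysozyme at 0.1 mg/mL in the same buffer. Pump about five channel volumes at 50 to 100 µL/min, allowing for the tubing volume, and stop.
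6. Film in phase at 100× and a fixed temperature, at one frame per second for 20 to 30 minutes. Use a pilot to adjust the lysozyme so that protrusions appear after flow stops, then keep that dose throughout. Low sucrose may need ten frames per second or more.
7. Time each cell from first visible protrusion to sudden loss of contrast. Aim for 50 cells per condition on each of three days, with a fresh channel per run and a no-lysozyme control.

Plot survival curves, treating cells that remain intact or float away as censored, because averaging only the bursts underestimates lifetimes. Count bursts without a visible protrusion separately.

If the cells won't stay attached, use 1.5% agarose pads made with the same buffers and lysozyme. You may miss early events, and the pad supports the bulges, so keep those results separate.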